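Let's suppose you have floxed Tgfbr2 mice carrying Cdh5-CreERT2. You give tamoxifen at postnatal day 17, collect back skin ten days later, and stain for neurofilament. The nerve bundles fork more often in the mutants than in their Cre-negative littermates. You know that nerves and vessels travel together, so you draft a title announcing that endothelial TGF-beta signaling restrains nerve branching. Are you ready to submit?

You aren't, because you may have deleted the receptor in the nerve's own wrapping. That wrapping, the perineurium, expresses VE-cadherin. It has less than endothelium does, but the promoter is active enough for this driver to recombine it. Your littermate controls lack deletion in both places, so they can't choose between them.

Could the wrapping affect branching? Losing the receptor Alk1 there can increase it. The evidence is thin and covers only that receptor, so you must test yours.

First, add a sensitive reporter and look in single confocal planes for labeled, CD31-negative tubes with axons inside. Sort on the reporter, and ask whether the Krt19-positive, Pecam1-negative cells express Tgfbr2 and lose it.

Now comes the experiment that counts most. Delete with Krt19-CreERT, which reaches perineurium and leaves skin vessels alone. Count branch points per labeled nerve in mutants and reporter-bearing controls. Match hair cycle stages and inspect follicles, which also recombine. Extra forks support a perineurial role, while no change could just mean sparse deletion. To keep "endothelial" in your title, you need a driver proven to spare perineurium. Otherwise, write "Cdh5-expressing cells."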